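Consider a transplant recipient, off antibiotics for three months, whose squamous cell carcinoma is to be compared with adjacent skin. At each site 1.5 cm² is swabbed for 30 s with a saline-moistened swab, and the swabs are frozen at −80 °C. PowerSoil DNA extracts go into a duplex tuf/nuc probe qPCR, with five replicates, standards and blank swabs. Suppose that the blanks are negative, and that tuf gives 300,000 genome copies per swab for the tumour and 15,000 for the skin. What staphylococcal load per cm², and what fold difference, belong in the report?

If these numbers misled despite clean blanks and good standards, the likeliest cause would lie at the skin surface, because neither control tells you what the swab collected.

One possibility is that tumour crust retains DNA from dead staphylococci, which PCR counts along with living cells. For that to explain the whole difference, the viable fraction on the tumour would have to be twenty times lower than on adjacent skin, which also carries dead cells. There has been no recent antibiotic course to cause mass killing, and a disrupted, often exudative tumour surface favours staphylococcal growth. Debris could shift the ratio of living cells somewhat, but is unlikely to erase it. It also leaves a result expressed as genome copies valid.

The other possibility is unequal recovery, since a moist or friable lesion may release more material than intact skin. You have matched area, time, swab and extraction, so losses should be broadly shared. A residual difference of roughly twofold is plausible, but twentyfold is unlikely. Incomplete pickup and lysis do mean that the absolute figures describe recovered material and will understate the total present.

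The conversion itself is straightforward. Staphylococcal tuf is a single-copy gene, and your values are already per swab, so you only need to divide by 1.5 cm². The nuc signal identifies the S. aureus portion of that total and should not be added to it.

Report 200,000 staphylococcal genome copies per cm² for the tumour and 10,000 per cm² for adjacent skin, a 20-fold difference, or 1.3 log10. Describe these as swab-recovered genome equivalents measured by tuf qPCR in this patient.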